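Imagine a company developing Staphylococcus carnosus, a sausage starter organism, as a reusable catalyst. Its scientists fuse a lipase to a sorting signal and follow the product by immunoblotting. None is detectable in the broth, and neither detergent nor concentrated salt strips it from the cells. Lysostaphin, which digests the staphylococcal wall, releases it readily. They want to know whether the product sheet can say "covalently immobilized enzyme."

So far, they have earned only the words "tightly bound." Washes leave some non-covalent interactions intact, and dissolving the wall frees a protein however it was held, so cells without sortase could give the same result. They should repeat every fraction, at equal cell equivalents, using a motif-mutant fusion or a host lacking all sortases. Escape into the broth or washes supports anchoring by the sortase pathway. If the pattern persists, these fractions cannot decide. Direct proof of the bond requires chemistry, such as identifying the peptidoglycan-linked peptide by mass spectrometry.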